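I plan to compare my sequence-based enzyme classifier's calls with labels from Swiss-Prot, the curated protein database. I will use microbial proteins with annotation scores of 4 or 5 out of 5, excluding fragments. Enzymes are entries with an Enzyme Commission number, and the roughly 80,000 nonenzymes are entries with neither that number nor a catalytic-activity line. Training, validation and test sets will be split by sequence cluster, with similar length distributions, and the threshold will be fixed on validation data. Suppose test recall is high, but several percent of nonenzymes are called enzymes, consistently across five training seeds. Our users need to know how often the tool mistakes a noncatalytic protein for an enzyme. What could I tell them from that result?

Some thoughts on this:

Several percent of 80,000 would amount to a few thousand proteins across the whole collection. Even a test set containing a tenth of them would give a few hundred disagreements, so sampling noise is unlikely to explain the result, although related sequences widen the uncertainty. Leakage and tuning are also small concerns, because we split by cluster and fix the threshold on validation data. Matching lengths and excluding fragments removes the obvious size shortcut.

The harder question is what our negative label means. An entry without an Enzyme Commission number or catalytic-activity line has no reaction recorded in those fields, but the protein may still catalyse one. Swiss-Prot includes peptidases, nucleases and transferases whose activity appears only in the name, function text or keywords, as well as proteins whose activity is undiscovered. A score of 4 or 5 reflects how richly an entry is annotated, and it does not certify the absence of catalysis.

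That could matter at precisely this scale. If three percent of our negatives were really enzymes and we detected ninety percent of them, we would see 2.7 percent apparent false positives without miscalling a single noncatalytic protein. Alternatively, the classifier could be fooled by inactive relatives that retain an enzyme fold. Agreement across five seeds cannot separate these explanations, since every run shares the same labels and sequences.

We could therefore tell users that the tool calls several percent of proteins lacking those two annotations enzymes, while its error rate on truly noncatalytic proteins remains unmeasured. Some of those calls are very likely correct, so the figure probably overstates the error, though we cannot say by how much. Before quoting a mistake rate, we should have random samples of flagged and unflagged negatives reviewed blind to the prediction, using functional evidence and catalytic residues to classify them as catalytic, noncatalytic or unresolved. Weighting those samples back to the test set would give users a defensible range.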